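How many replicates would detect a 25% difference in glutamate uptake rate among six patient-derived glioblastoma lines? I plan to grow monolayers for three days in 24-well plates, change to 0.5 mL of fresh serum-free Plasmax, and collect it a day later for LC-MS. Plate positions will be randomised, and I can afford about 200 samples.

Best answer: A power calculation assumes that the difference still exists when you measure, and you have a long gap before your only reading. Things that travel at different speeds can end in the same place. In insect farming, one self-heating feed can run far hotter than another for days, yet a thermometer at harvest shows them nearly equal.

Your lines could likewise all end at zero. Glioblastoma monolayers under these conditions can take up the entire 100 µM or so of glutamate in about three hours, with next to nothing left for the following 21. You would underestimate every rate and get beautifully tight replicates of the medium recipe.

Results from different labs conflict, so spend some samples checking. Run each line and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours. Take the corrected early linear fall in µM per hour, multiply by 0.5 mL and divide by mg of protein. Repeat that early window in independent cultures, and choose your replicate number from the variation among those rates.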